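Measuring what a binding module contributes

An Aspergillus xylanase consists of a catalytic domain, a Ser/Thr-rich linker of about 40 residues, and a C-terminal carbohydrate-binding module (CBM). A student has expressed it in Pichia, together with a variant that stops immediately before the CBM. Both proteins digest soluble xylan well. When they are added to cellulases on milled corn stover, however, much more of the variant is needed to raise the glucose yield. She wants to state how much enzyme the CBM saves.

She needs a third protein first. Her variant retains a glycosylated linker, which can make an enzyme perform worse on biomass than its bare catalytic domain and inflate the apparent CBM benefit severalfold. Good activity on soluble xylan does not exclude this.

She should express the catalytic domain alone in Pichia, ending it a few residues beyond its last modeled helix and before the Ser/Thr-rich stretch. A tighter cut may cost stability. She then measures all three melting temperatures and works well below the lowest.

Next, she titrates each protein by moles into a fixed cellulase mixture over at least a hundredfold range, and interpolates the dose D giving equal glucose release at a fixed time.

The net benefit of the CBM with its linker is D(domain alone)/D(full-length). The leftover linker's effect is D(domain plus linker)/D(domain alone). If the latter clearly exceeds one, she reports both, leading with the net benefit.

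Findings differ between laboratories, so check these ratios on your own substrate, at several glucose targets and with uncertainty estimates.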